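After six hours in a refrigerator, cattle blood yields neutrophils with a weakened antimicrobial burst. These white cells start to self-destruct soon after collection, even when chilled, so late processing understates what the animal had. More generally, a routine holding period can consume the very thing that a procedure is meant to recover.

**Worked case**

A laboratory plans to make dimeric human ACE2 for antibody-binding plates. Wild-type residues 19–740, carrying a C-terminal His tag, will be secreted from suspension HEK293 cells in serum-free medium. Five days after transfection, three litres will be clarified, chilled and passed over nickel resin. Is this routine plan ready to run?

The protocol contains a long hold, although it is labelled as production. An active product can keep reacting throughout, leaving less of its initial form. The tagged protein is counterpart to the living neutrophil, and five days of culture to the refrigerator. Nickel recovery could therefore make good expression look poor. Hurrying after collection helps the blood, but here the damage would precede collection.

In insect cultures, this zinc carboxypeptidase loses much of its tag, probably by digesting it. The pocket-blocking mutation T371W preserves the tag and yields about 10 mg/L there, whereas EDTA protection gives 1 mg/L or less. HEK293 cells may behave differently, so a pilot must come first. Express wild type and T371W, and blot day-five medium with anti-ACE2 and anti-His. If wild type shows much less His signal for the same ACE2 signal, scale up the mutant without EDTA.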